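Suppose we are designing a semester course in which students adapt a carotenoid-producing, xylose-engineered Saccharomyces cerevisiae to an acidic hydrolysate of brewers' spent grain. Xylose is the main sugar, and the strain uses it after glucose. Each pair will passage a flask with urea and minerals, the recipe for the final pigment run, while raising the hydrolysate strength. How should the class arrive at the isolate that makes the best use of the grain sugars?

Let the xylose left at transfer decide the evolution medium. Grow the parent in the strongest hydrolysate it tolerates, with either the cheap recipe or yeast extract, and assay both.

The reasoning runs as follows. A passage counts as successful whenever cells regrow. Regrowth needs only glucose, so successful passages cannot establish xylose use. Indeed, in acidic sulfite liquor, engineered yeast evolved on urea and minerals becomes tolerant yet can leave nearly all the xylose, even if given extract later. Evolution with extract to high density yields some lines that consume it in the cheap medium too. Spent grain could behave similarly, hence the assay.

It follows that the class can keep urea and minerals if xylose disappears at every strength. Otherwise, add lines with 10 g/L yeast extract, transferred at an OD600 of about 20 or more. Since not every line carries its performance back, run several, and screen each in concentrated hydrolysate with the cheap recipe, scoring final density and lag. Give the pigment run to the finalist that consumes the most xylose in that run's medium and at its pH.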